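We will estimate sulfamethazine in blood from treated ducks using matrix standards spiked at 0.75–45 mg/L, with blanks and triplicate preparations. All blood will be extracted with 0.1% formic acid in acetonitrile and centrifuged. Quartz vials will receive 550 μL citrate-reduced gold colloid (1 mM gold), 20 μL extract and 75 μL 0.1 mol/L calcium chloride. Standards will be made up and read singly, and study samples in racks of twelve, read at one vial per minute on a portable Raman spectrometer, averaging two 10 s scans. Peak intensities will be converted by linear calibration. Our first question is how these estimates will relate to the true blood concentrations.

I'm thinking about what reading in racks assumes. It suits stable solutions, whose signal is the same after one minute or twelve. Is this mixture stable? The calcium chloride ends up at about 12 mM, ample to aggregate citrate-coated gold rapidly. Small clusters create the hot spots that enhance Raman scattering, but nothing stops them growing, losing enhancement and eventually settling. I expect an early maximum followed by a decline over minutes.

Standards made singly are read fresh. If a rack is mixed together, its last vial waits about eleven minutes longer than its first. That would be harmless only with a plateau lasting the whole run, which is unlikely for unstabilised gold at this calcium concentration. Averaging two consecutive scans won't help.

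I also wonder about extraction losses and blood components competing for gold, but the matrix standards should largely cancel those.

So I expect the first vials to be about right and later ones increasingly to underestimate the true concentrations, with the error resetting at each rack. Its size, and any brief initial rise, need a time course on one spiked extract. I would add calcium chloride to each vial at a fixed interval before reading, identically for standards and samples.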